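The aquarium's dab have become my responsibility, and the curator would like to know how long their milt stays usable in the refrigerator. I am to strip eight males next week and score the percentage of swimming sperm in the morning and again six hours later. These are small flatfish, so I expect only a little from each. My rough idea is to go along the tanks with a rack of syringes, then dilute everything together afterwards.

That would leave the milt waiting undiluted. In cultured Senegalese sole, a few minutes in a dry syringe lowers motility and shortens refrigerated life compared with collection straight into extender. The benefit in dab is unknown, but avoiding the wait costs me almost nothing and is a reasonable place to start. I could otherwise end up blaming the refrigerator for my own handling. I will preload each syringe with 200 µl of modified Leibovitz, draw 50 µl of milt directly into it, keep it at 4°C and take the first reading within 30 minutes.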